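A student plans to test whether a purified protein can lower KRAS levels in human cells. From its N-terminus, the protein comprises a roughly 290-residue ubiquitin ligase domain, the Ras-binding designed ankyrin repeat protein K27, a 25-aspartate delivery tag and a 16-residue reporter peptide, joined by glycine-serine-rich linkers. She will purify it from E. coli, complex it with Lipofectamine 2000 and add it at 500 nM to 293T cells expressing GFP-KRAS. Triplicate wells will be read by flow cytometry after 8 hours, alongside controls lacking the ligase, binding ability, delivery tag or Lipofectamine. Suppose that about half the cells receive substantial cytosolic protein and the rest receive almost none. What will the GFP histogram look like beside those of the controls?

The cytometer responds to the amount of folded, fluorescent GFP in each cell, on top of autofluorescence. A cell dims when GFP-KRAS is destroyed, but hardly changes if the fusion is merely bound or moved off the membrane. If there were no degradation, you would see the original single peak however well delivery worked.

Could something add green signal and hide a loss? A 16-residue reporter peptide may well be the GFP11 strand of split GFP, but that is dark without the GFP1-10 fragment. These cells express intact GFP, so it should contribute essentially nothing. Lipofectamine injury could work the other way by producing dim, dying cells, but it would have to affect a large share of the live gate to mimic degradation, and it would also appear in the lipofected ligase-free and non-binding controls.

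I also considered whether the ligase and aspartate tail might obstruct K27. Ankyrin repeat proteins are rigid and bind through a face along their repeats, so they generally tolerate flexible fusions at both ends. Affinity would have to fall a long way to prevent engagement in cells receiving substantial protein, especially as each ligase can act repeatedly. Nothing in this design suggests that.

I would expect two populations of roughly equal size. One will sit at the control position, representing cells that received almost nothing, and the other will be shifted well to the left, towards autofluorescence. If starting expression is broad or degradation is incomplete at 8 hours, they may merge into a peak with a dim shoulder. All four controls should remain essentially single bright peaks, since two cannot degrade the target and two deliver little protein. She should report the fraction of GFP-low cells and their fluorescence, because the overall median could fall between the populations and describe neither.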